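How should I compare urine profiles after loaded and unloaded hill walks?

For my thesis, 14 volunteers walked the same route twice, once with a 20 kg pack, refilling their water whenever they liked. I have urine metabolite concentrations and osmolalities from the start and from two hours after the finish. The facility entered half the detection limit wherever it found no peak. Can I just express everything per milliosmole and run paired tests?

Not yet. Those filled-in cells are constants, so halving osmolality doubles them after division. If carrying the pack made people drink more, you would manufacture a pack effect. Fitted noise behaves similarly.

Mark those cells as censored. Review the peaks in your most dilute urine, count unquantifiable values per walk and time point, and abandon comparisons where they are widespread. For surviving metabolites, regress log raw concentration on log osmolality, also within each walk and time point. A slope around one supports normalizing. Anything that barely varies, with a slope around zero, should stay undivided.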